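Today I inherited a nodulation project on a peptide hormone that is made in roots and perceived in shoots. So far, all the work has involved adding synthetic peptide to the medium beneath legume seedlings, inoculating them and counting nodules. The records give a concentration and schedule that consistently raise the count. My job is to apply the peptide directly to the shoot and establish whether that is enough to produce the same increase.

My main decision is the dose, and the root records cannot settle it. Much of a root-applied peptide may never cross the endodermis, so the same solution on a shoot could be a large excess.

That can reverse the answer. In plate-grown Medicago, SymCEP7 works best on roots near 1 µM, yet that concentration on petioles makes nodules fewer and later. Petioles need 10 pM to 10 nM for promotion, and 100 nM looks like water. The inhibition is unexplained, and my peptide needs its own curve.

I will therefore make a careful tenfold series spanning 1 pM to 1 µM, with a water control. Medicago given 10 nM SymCEP7 can serve as my shoot positive control. Each dose gets about 24 seedlings on nitrogen-free agar slopes, with no shoot touching the medium. When they are four days old, I will place 10 µl on the cotyledon petioles and bring it back to that volume daily for five days, watching for runoff.

The schedule also needs rethinking. Root comparisons should begin at least 48 hours before inoculation, whereas shoots can begin at inoculation. I will not start later, because the susceptible root zone lasts only about two days. The evidence that one day's delay loses the boost is limited, and I can check it with an extra group.

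I will score emerging nodules to catch delays, count again at 14 days, and repeat the whole experiment independently. Each concentration gets its own two-sided comparison with water, since a monotonic fit would conceal a reversal.

If the outcome is flat or negative, my next move is downward in dose. If it is positive, I will check that the receptor mutant loses the gain. For the SymCEP7 control, 10 nM should also raise shoot miR2111 precursors after 48 hours in wild type but not in cra2.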